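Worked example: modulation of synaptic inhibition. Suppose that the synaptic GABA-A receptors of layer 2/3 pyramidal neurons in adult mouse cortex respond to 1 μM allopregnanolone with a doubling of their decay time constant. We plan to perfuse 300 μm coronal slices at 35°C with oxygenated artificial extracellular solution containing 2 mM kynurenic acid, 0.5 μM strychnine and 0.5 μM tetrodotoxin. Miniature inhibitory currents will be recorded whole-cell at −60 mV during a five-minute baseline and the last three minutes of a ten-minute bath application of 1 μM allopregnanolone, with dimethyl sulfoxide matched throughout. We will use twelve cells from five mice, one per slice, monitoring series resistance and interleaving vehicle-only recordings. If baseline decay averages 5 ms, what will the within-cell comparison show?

Consider the journey of an allopregnanolone molecule after you switch solutions. It spends perhaps the first minute or two passing through tubing and mixing into the chamber, with some chance of sticking to plastic. It then meets a slice packed with membranes. Being very lipophilic, it enters the first ones it touches and spends little time in the extracellular water through which it must travel inward. The outer tissue therefore acts as a sink that fills before deeper synapses see much steroid.

Is that delay long enough to matter? A freely diffusing small molecule reaches a cell 50 μm deep in roughly seconds to tens of seconds. Membrane partitioning can plausibly slow this a hundredfold or more, stretching equilibration to tens of minutes or hours. At minutes seven to ten, your neuron's superficial synapses may be responding while many others still see a small fraction of the bath concentration. Using 1 μM helps, but the assumed doubling applies to receptors actually exposed to that concentration. Clean vehicle recordings and stable series resistance would not reveal the shortfall.

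Meanwhile, the neuron has been dialysed for at least fifteen minutes, which can alter receptor phosphorylation and kinetics. Such drift should be small beside a doubling, and your interleaved vehicle cells will measure it.

The within-cell comparison will most likely show only a modest prolongation, well short of 10 ms and still developing when you stop. As a rough estimate, expect 5 ms to become 5.5 to 7 ms, with deeper cells changing least. That would reflect incomplete delivery and understate receptor sensitivity. To measure the full effect, preincubate slices for around two hours in steroid or matched vehicle, maintain those solutions during recording, and compare between cells, checking a second incubation time to confirm a plateau.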